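To tell whether the worm regulator DAF-16 is active, biologists watch two genes that it switches on. For unknown reasons, one sensory mutant depends on DAF-16 for its long life yet induces neither, mainly lowering other target genes instead.

Similarly, broken ribosomal RNA is used to flag stray cutting by Cas13d enzymes. One enzyme spares that RNA while disturbing many genes, possibly because it prefers other substrates. Both tests insist on one consequence that real activity need not have.

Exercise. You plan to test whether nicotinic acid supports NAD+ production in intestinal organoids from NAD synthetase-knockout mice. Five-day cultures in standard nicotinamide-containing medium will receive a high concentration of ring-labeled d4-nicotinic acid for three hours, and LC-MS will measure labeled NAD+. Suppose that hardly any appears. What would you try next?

Solution. Ring incorporation, like gene induction or ribosomal damage, is just one possible consequence, so relying on it could make responsive organoids seem inert. Here, though, the outcome of interest can be measured directly.

In knockout mouse intestine, the precursor raises NAD+ without labeling it, probably because BST1 replaces the base of nicotinic acid riboside with unlabeled nicotinamide. In organoids this is only a suspicion. Repeat with vehicle wells, measure absolute M+0 through M+4, and ask whether unlabeled and total NAD+ rise equally. If so, look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside. These would support exchange; without them, slower NAD+ consumption could also explain the gain.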